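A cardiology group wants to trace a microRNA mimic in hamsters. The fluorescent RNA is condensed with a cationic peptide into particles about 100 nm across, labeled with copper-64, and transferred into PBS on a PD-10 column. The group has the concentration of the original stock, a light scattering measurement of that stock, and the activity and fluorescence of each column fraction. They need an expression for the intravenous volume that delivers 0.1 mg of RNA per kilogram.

Begin with what produces an organ's signal. The scanner detects copper regardless of what carries it. If a fraction f of the injected activity is in aggregates, then, approximately,

observed lung uptake = (1 − f) × P + f × A,

where P and A are the lung uptakes of single particles and aggregates. Aggregates can lodge in capillaries, so A may far exceed P. The reading represents the intended particles only when f is small.

Sizing the stock cannot establish that. Desalting charge-assembled complexes into PBS can itself make micron-scale aggregates, possibly through resin contact and weakened repulsion. Their removal must therefore follow the column. A 0.22 µm pore lies between the two sizes, so it can separate them, unless labeling has enlarged the main population to around 200 nm.

Next consider the cost. Large particles scatter disproportionately, so a prominent aggregate peak need not hold much mass. Recovery of around 80% is a reasonable planning figure.

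Finally, the delivered amount is concentration × volume. Dilution and losses may lower the concentration some twentyfold from the stock, so only the filtrate concentration C will do. For dose D and body mass M,

V = D × M ÷ C.

The procedure follows from this reasoning.

1. Rehearse with stable copper, sizing after each stage. Require one final population, a polydispersity index below about 0.3, and free RNA on a gel only with heparin.
2. Condition the column with 25 mL PBS, load, and elute in 0.2 mL portions.
3. Pool about 1 mL where activity and fluorescence coincide.
4. Filter through sterile 0.22 µm PVDF.
5. Determine C against standards of the same particles, measure activity, and check radiochemical purity by thin-layer chromatography.
6. Calculate V. If C were 0.04 mg/mL, a 0.12 kg hamster would need 0.30 mL. Confirm that the volume is permitted and active enough to image.

The lung benefit is reasoned rather than demonstrated, and recovery needs measuring for this peptide carrier.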